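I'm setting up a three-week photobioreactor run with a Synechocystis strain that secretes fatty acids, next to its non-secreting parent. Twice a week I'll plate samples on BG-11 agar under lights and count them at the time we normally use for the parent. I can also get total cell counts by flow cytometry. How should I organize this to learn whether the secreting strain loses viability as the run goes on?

First find out whether the parent's counting day suits the secreting strain. If its colonies appear later, your usual reading would record delay as death. The reason to ask comes from E. coli, where certain fatty acid overproducers are said to go on forming colonies for about five days, compared with two for a near relative. That doesn't show that Synechocystis does the same, and those times won't transfer to an organism that grows so much more slowly.

1. At each sampling, plate several dilutions of both strains in replicate. Add a plate of sterile medium, because a long incubation gives contaminants time to grow.

2. Measure flow cytometry events per mL in those same samples.

3. Use your normal light and temperature. Pour thick plates and keep them humid without cutting off gas exchange.

4. On your usual counting day, mark and count the colonies, then put the plates back.

5. Recount every few days, marking newcomers in another color, until successive readings show no real increase. Give this step priority, since everything you calculate depends on it. Do it for early, middle and late samples, as the timing might change with the age of the culture.

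6. If the extra readings add almost nothing for either strain at any stage, your usual day is adequate for future runs under these conditions. If they add colonies, use only the counts reached after the rise ends.

7. For each sample, divide final colony-forming units per mL by events per mL. Plot that fraction against reactor time for both strains.

Keep a note of slow plates, but don't interpret them as a dying culture. In the E. coli producers, slowness can accompany either much better survival or equally bad survival. A membrane dye is also no safe shortcut, since SYTOX Green scores many of those E. coli as intact even though they form no colony in five days.

Conclude that your secreting strain is losing viability only if its fraction falls over the run on plates that have finished producing colonies.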